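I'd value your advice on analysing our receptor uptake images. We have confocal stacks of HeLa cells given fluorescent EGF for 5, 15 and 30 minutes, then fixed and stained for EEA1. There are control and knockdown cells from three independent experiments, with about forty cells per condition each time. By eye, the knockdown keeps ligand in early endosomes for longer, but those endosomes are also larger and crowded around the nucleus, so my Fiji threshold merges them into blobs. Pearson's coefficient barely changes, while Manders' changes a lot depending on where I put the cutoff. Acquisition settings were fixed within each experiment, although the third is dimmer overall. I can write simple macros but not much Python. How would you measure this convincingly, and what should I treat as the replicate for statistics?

I'd measure the fraction of each cell's EGF intensity inside a 3D EEA1 mask, which doesn't require separating merged endosomes.

In a macro, subtract background, outline cells and threshold EEA1 alone with one automatic method, such as Otsu on each cell's stack histogram, to accommodate the dimmer experiment. Check masks blind, and show that the result survives shifting thresholds by 20%.

Larger masks capture more EGF by chance, so also report mask volume and compare against EGF shifted sideways about 1 µm within the cytoplasm. Report total EGF too, normalised within each experiment.

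Your replicate is the experiment, so n is three. Analyse experiment means by repeated-measures two-way ANOVA, where the knockdown-by-time interaction tests altered kinetics, and plot those means over the individual cells.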